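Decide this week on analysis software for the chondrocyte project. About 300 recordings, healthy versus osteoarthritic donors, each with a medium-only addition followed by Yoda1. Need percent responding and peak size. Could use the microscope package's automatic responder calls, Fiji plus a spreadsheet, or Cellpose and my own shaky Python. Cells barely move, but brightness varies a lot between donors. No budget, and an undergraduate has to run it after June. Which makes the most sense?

Go with Fiji plus a locked spreadsheet, using one short macro for the measurements. Stationary cells need only one set of ROIs, and an undergraduate can see every step without inheriting code you're unsure of.

Have the macro segment an average projection, pause for an ROI check, and export background-subtracted traces with the ROIs saved. Make sure dim, silent cells get outlined too, or percent responding will be inflated. Convert to ΔF/F0 using about 30 seconds before each addition, which handles most brightness differences provided nothing saturates.

Start with a cutoff of 0.2 for three consecutive frames, tune it on about ten blinded recordings from both groups, then freeze it. Score equal windows after medium and Yoda1, and report both. Chondrocytes respond to pipetting and osteoarthritic cells may do so differently, so a cutoff taken only from the medium response could rise and hide Yoda1 responders in one group. If you need to follow each recording's noise, use the mean plus 3 SD of its medium peaks, capped at your frozen value, and still count medium responders against the frozen value. Report peak size among responders, and use donors as your n.

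If thresholding misses dim or touching cells, use Cellpose's graphical interface just for the outlines and import them into Fiji. Full Python is better only if someone can maintain it, and the microscope package only if you can inspect and fix its rule. Before June, have the student reproduce those ten recordings' results from your written instructions alone.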